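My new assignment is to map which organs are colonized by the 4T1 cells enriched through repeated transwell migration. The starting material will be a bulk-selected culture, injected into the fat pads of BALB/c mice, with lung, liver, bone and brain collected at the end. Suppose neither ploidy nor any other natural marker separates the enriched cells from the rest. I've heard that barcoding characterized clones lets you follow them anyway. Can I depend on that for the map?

I should try the barcoded clones, but pilot them before staking the map on them. With no marker, I could only say that the line reached an organ. Selected cultures can stay true to their trait while residual parental-like cells produce nearly all the tumors. That happens with invasion-selected MDA-MB-231, whose metastases almost always match the primary in DNA content. I can't assume 4T1 is exempt.

Barcoding seems my best option, though it could disappoint. A handful of clones might misrepresent the culture, and cloning or tagging might alter their behavior.

I'll isolate several clones from both the selected and parental cultures, characterize their migration, give each its own barcode and retest them. Then I'll mix them and sequence barcodes from the injected batch, each primary and each metastasis. The primaries matter because a clone lost in the fat pad tells me little about its organ preference. Any migratory clone that disappears there can be tried alone.

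I'll begin with a small cohort, and enter an organ on a clone's map only when its barcode comes back from a lesion there.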